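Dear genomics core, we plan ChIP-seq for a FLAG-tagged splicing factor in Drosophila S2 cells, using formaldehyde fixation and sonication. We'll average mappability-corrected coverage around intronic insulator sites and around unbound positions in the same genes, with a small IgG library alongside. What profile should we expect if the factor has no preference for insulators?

Repetitive introns would be most people's concern, but your mappability correction covers that. Notice, though, that you are choosing sites that are physically unlike their controls. Any physical difference that raises the readout can pass for a biological preference. An enzyme can seem to favour highly methylated pectin when that product also has shorter chains, which probably speed cleavage.

Your insulators may similarly give up their DNA more easily, making an indifferent factor look recruited. Mammalian intronic CTCF sites can show a two- to threefold bump in input alone, probably owing to open chromatin, despite mappability correction and flat IgG and control profiles. For your fly sites that is only a suspicion, but don't count on a flat line.

Please send input from the same chromatin for sequencing at comparable depth. We'll profile it at both site classes and test whether ChIP reads per input read differ. If insulators come out higher, we'll first exclude a dip in input. Even then, claim binding only if the enrichment disappears with the same FLAG antibody in untagged cells.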